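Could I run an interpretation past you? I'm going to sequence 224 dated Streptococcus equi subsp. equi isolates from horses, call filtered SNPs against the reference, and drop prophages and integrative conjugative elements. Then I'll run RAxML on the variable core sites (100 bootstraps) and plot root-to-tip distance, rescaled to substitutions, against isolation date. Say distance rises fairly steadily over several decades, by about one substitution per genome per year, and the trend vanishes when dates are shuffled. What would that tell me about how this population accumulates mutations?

Let's follow one bacterial lineage. It multiplies in a lymph node abscess, passes to another horse, and sometimes lingers for months or years in a guttural pouch. Eventually it is swabbed, cultured briefly and frozen. At about one substitution a year, a few days on plates should add almost nothing, and freezing stops the clock near the recorded isolation date. The genome we read is essentially the one that left the horse.

Could it have acquired its variants in batches by recombination? RAxML would count those as separate substitutions, and with only a few dozen expected over the sampling period, a few divergent imports could matter. But this subspecies is a highly clonal, host-restricted lineage, so DNA exchanged with its own kind brings few differences, and we have removed the main mobile elements. Imports from S. zooepidemicus would leave dense SNP clusters and abrupt jumps on particular branches, which fit poorly with a steady rise. A Gubbins screen can confirm this, but we should expect little change.

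What about its time in a carrier? Growth and selection differ there, so individual branches may run faster or slower. That would add scatter, and the steady trend tells us it is not large enough to overwhelm the average.

We can therefore read this as a measurably evolving population, accumulating core substitutions in a roughly clock-like way at about one per genome per year. Across roughly two million bases, that is about 5 × 10⁻⁷ per site per year. Losing the trend on shuffling supports real temporal signal and justifies going on to a dated tree, which will give a proper uncertainty interval. The figure describes substitutions retained along lineages, averaged over acute infection and carriage, rather than the mutation rate per cell division.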